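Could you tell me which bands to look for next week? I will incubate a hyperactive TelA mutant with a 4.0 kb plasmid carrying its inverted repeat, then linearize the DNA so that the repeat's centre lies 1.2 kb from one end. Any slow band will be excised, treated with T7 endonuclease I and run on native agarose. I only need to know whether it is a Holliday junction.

Put 1.2 and 2.8 kb on your prediction, alongside the textbook 2.4, 4.0 and 5.6 kb. This nuclease can cut such junctions mainly into single arms, even when the site's centre is made asymmetric.

Run junction without nuclease and unreacted linear plasmid with nuclease, and verify that your mutant does not perform ordinary telomere resolution. Track down any arm-length fragments in those controls first. If they are clean, and the nuclease removes the slow band while sparing linear DNA, take either band pattern as support for a junction.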